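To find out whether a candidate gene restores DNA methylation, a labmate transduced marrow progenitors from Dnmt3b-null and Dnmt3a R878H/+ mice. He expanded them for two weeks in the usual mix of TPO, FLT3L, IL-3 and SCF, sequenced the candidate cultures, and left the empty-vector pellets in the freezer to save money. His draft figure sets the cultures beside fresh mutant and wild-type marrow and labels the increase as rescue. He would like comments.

Sequence the frozen empty-vector pellets and measure rescue from them. Both genotypes contain functional DNMT3A, even the one with the dominant-negative allele, and such cells regain part of their missing methylation just by spending two weeks in this medium. Sustained DNMT3A expression is the probable reason. As drawn, the figure awards the candidate everything that culture did. Fresh marrow would be a fair approximation of the control for Dnmt3a-null cells, which change little.

Handle each genotype separately. Identify its hypomethylated regions by comparing the fresh samples, whose mutant and wild-type averages are M and W, and read those same coordinates in every culture. Show (sample − M)/(W − M) for both arms, so readers can see how far the control travelled. The headline number should be (treated − C)/(W − C), where C comes from the matched pellets. For illustration, if culture closed half the gap and the candidate arm closed three quarters, the candidate would have repaired half of what remained.

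Next, reconsider replication. The pellets double as a full-duration pilot, and their fractional correction f predicts future controls through C = M + f(W − M). If they are unusable, take 0.25 to 0.5 as a provisional guess and size the repeat for 0.5. The difference to detect is treated minus C, with W − C as its likely ceiling. Given a wild-type endpoint and similar variance, he needs around 1/(1 − f)² times the samples that the fresh gap would suggest.

The repeat should include wild-type DNMT3A to show that rescue is achievable, and Dnmt3a-null cells to test dependence on that enzyme. Cofactors like DNMT3L fail there. Methylation gains in null controls should prompt a look at deleted-exon coverage for surviving undeleted cells.

Support for this culture effect is limited to a few replicates in one system, so his own controls should settle its size.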